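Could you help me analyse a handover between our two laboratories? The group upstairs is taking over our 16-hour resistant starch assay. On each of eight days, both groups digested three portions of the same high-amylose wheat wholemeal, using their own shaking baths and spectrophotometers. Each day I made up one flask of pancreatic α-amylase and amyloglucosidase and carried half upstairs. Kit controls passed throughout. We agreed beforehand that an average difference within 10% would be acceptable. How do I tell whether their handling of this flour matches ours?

An ordinary paired equivalence analysis will answer this.

Comparisons of wheat wholemeal between laboratories can mislead when each uses its own lot of pancreatic α-amylase. That difference alone can double a reading, by a factor that varies with the flour, while kit controls and purified starch stay steady. Your groups drew their enzyme from the same flask each day and digested the same flour, so a lot difference cannot lie between them. You can use the data you have.

1. Express every result on a dry-weight basis, checking that both groups used the same blank correction and calculation.
2. Average the three portions for each laboratory on each day. This gives eight pairs. The portions are technical replicates, so do not count them as twenty-four independent comparisons.
3. For each day, calculate d = ln(upstairs mean / your mean). Plot d against date to look for drift or an odd day, and exclude a value only for a documented fault.
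4. Find the mean, m, and standard deviation, s, of the eight values. The 90% confidence limits are m ± 1.895 × s / √8, corresponding to two one-sided tests at the 5% level.
5. Exponentiate m and both limits to obtain the ratio between laboratories and its interval.
6. Accept the handover if the whole interval lies between 0.90 and 1.10. If it straddles a boundary, the result is inconclusive. If it lies wholly outside, the difference exceeds your tolerance.
7. Report each laboratory's within-day coefficient of variation too, since matching averages can conceal unequal precision.

If you find a difference, look at the usual sources, including bath temperature, shaking speed, losses when decanting, pellet dissolution and pipette calibration. If the interval passes, record that the two groups' handling of this flour agrees within your limit and proceed with the handover.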